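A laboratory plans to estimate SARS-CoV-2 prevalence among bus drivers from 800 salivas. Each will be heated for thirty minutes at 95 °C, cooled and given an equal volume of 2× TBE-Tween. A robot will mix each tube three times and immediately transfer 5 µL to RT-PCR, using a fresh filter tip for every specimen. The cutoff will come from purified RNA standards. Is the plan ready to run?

Carryover between specimens is the obvious worry with a robot, and the fresh filter tips address it. Less obvious is that whole, unrefined material will be judged against a clean reference. Substances present only in the samples can slow the detecting reaction, and the calibration will report this as less target. Blood glutathione assays show the pattern when solvent-washed samples read below unwashed standards, probably because residual solvent hampers the enzyme.

Here the robot's mixing lifts salivary particles into the tip, and these are probably inhibitory. Positive specimens could slip beyond the cutoff, so prevalence would be underestimated however many drivers took part.

The plan needs revising. Move the mixing to the buffer addition, program a pause of at least five minutes, and set the tip to aspirate above the sediment. Results from different laboratories conflict, so run both programs on a few dozen unpooled negative salivas, spiked with inactivated virus before heating. Compare detection rates and threshold cycles. Expect some misses even after settling, including specimens whose RNase P control is normal. Report the fraction of spikes missed alongside the prevalence, and extract RNA from specimens whose spikes fail.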